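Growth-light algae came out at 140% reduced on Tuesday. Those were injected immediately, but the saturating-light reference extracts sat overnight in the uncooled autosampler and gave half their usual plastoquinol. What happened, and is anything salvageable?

The plastoquinol in your reference extracts almost certainly oxidised overnight, as it readily does in air at room temperature. That reference defines 100% reduction, so losing half of it shrank your denominator and pushed the fresh samples off the scale. Their raw measurements should still be good.

To confirm, compare total PQ in the references with that in the fresh samples, using borohydride-treated aliquots or the sum of both forms. A normal total with low plastoquinol fits oxidation. A low total points to poor extraction, fewer cells or degradation. If a freshly prepared, immediately injected reference also has a low reduced fraction, check the lamp output and make sure you are quenching in the light.

You can't restore the old references, because borohydride also reduces the non-photoactive PQ and so gives you only the total. You can, however, report Tuesday's growth-light samples as plastoquinol over total PQ, provided you have their totals. For an estimate of the photoactive pool, borrow the saturating-light fraction from other runs of the same strain under the same conditions. Subtract the far-red fraction from both the sample and that reference, then divide the first by the second. If the reference really was halved, expect about 70% at most, and less the higher your far-red baseline is. Check whether the far-red extracts also sat overnight, since they would need a borrowed value too.

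Label those numbers as estimates, and calculate them with your highest and lowest historical references to show the uncertainty. Repeat the experiment if a conclusion depends on them.

Next time, inject the saturating-light references straight after extraction. Keep anything that must wait dark at −80 °C, ideally under nitrogen, and load only a few amber vials at once. Reinjecting one reference after one, two and four hours will tell you how long a queue you can afford.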